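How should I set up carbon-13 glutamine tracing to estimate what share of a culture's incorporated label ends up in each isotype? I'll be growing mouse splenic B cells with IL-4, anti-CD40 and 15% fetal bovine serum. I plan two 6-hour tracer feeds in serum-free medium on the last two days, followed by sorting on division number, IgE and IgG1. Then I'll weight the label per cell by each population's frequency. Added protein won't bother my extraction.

Protect the frequencies first, because your whole calculation is weighted by them. Two feeds of that length deprive the cells of serum's glucocorticoid activity and leave a smaller IgE-positive population, while IgG1 remains about normal. You would give IgE cells too little weight because of the way you labeled them.

Mix 2% B-27 into both tracer feeds, keep 5 ng/mL IL-4 and 0.5 µg/mL anti-CD40 present, and wash the cells back into serum medium after each. Handle unlabeled controls the same way. Should you later need protein-free feeds, replace B-27 with 100 ng/mL corticosterone or dexamethasone.

You may wonder how far you can trust this. For IgE switching in your mouse system, B-27 is dependable and the recovery is full. The single steroids restore switching as well, without a promise of the same percentage you would get in serum. Since your extraction accepts protein, use B-27 and take both the frequencies and the isotope measurements from those supplemented cultures.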